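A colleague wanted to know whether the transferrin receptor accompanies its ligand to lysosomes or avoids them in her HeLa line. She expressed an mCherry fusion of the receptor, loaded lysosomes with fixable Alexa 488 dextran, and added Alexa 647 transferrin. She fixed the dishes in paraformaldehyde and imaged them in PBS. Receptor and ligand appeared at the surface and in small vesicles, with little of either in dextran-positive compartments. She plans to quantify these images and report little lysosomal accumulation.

Measure background-subtracted mCherry inside the dextran-positive compartments, using the images she already has. Her preparation suits the question.

A dark lysosome needs more suspicion when the receptor carries EGFP. That tag is half quenched near pH 6 and keeps less than a tenth of its fluorescence at lysosomal pH. It can remain hidden even after fixation and storage in neutral buffer, possibly through residual acidity, so such cells should be permeabilized at neutral pH before anyone interprets the absence. Her receptor carries mCherry, which remains fluorescent in lysosomes, as do both of her dyes. An extra permeabilized set should make little difference.

She can therefore finish in the usual way.

1. Confirm that the dextran had time to reach lysosomes. A one-hour pulse followed by a six-hour chase is suitable.
2. Check that all dishes were fixed alike and imaged with the same settings, and display them on the same scale.
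3. Outline compartments in the dextran channel alone, so that receptor brightness does not influence which ones are chosen.
4. Subtract background, and record receptor and ligand intensity within each outline.
5. Compare with untransfected cells to establish the autofluorescence level, and with cells given no transferrin to see whether any delivery depends on ligand.
6. Report the tag, the uptake time and the fact that the cells were unpermeabilized. Describe any signal at background as "not detected".

If she later wants to make a claim about turnover, she should follow total receptor over 24 hours by immunoblotting or flow cytometry, with a probe that does not compete with transferrin. A steady total would not by itself exclude some delivery.

For the present question, provided the measurements agree with what she sees, her conclusion of little lysosomal accumulation stands.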